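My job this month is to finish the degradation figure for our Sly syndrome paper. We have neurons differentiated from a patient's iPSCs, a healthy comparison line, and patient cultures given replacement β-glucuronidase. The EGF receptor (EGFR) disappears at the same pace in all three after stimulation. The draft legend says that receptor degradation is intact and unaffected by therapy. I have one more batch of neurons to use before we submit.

The usual move would be another EGFR replicate, but that would only sharpen my estimate for one cargo. Sly syndrome neurons can handle EGFR properly and still fail to degrade CAR, the raft-associated coxsackievirus and adenovirus receptor. Replacement enzyme can repair that failure, so both halves of our legend could be wrong.

I should split the batch between the two receptors, keeping all three groups. I cannot save neurons by moving CAR into progenitors, where the defect may be absent.

For CAR, I will bind recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, then chase without ligand at 37°C for 0, 0.5 and 2 hours. Those are progenitor conditions, so I need a pilot in healthy neurons. My readout is 100 times the CAR/actin ratio divided by its baseline ratio.

If CAR alone persists, I will write "cargo-selective endolysosomal defect" and report whether enzyme reverses it. This pattern has little independent support, so I will want fresh differentiations and ideally an isogenic control.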